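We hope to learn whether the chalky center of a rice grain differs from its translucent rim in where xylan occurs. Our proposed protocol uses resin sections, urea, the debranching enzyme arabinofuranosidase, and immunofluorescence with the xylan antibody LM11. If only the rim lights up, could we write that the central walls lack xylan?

**Best answer:** Not yet. In resin-embedded oat about 26 days after panicle emergence, three to four layers beneath the outermost endosperm layer barely bind LM11 after arabinofuranosidase, yet bind strongly after NaOH. Should rice behave similarly, your dark center could contain xylan.

Label adjacent sections after enzyme, buffer alone, or 0.05 M NaOH (90 minutes, room temperature, then washed neutral), and image identically. Include an NaOH-treated, washed section digested with xylanase (1 mg/mL, one hour) before blocking. If NaOH reveals central labeling that xylanase eliminates, report masked xylan and adopt NaOH.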